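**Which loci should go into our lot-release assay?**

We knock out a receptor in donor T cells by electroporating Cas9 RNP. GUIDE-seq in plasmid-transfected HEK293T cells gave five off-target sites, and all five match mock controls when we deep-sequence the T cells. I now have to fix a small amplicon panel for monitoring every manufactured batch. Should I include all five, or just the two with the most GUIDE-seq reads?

**Best answer:** Don't fix the panel yet, because it could pass every batch while missing real edits. Tag capture overlooks some rare breaks, and the most vulnerable loci in RNP-treated T cells may differ from those in HEK293T.

Search the genome for matches to your guide, allowing up to three mismatches in the 19 PAM-proximal bases. Deep-sequence those plus your five in T cells from your actual process, alongside matched mocks. Build the release panel around whatever is reproducibly edited across donors. Evidence on how often sites get missed is thin, so check your own guide this way.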